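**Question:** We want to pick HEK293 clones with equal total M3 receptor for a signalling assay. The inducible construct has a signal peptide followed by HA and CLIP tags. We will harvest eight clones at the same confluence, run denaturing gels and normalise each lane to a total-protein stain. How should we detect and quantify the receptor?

**Best answer:** Uneven loading is the usual worry, but your protein stain covers that.

The harder problem is that your total spans several versions of a molecule, and a detector counts only those displaying the feature it needs. PCR primers designed for a cattle mycoplasma's reference strain, for instance, give clean results while skipping a divergent second copy of the gene.

Your obvious choice, anti-HA, can likewise give a tidy immature band while missing the predominant mature, N-glycosylated receptor, even after denaturation. The reason is unknown. Clones that look matched could therefore contain quite different totals.

Probe with anti-SNAP/CLIP instead. Run parental and uninduced controls, plus cells induced in about 6 µM tunicamycin. The mature band, near 110 kDa, should give way to a faster, non-glycosylated one in the treated lane. With both identified, subtract background, add them together, divide by the protein stain, and match your clones on that value.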